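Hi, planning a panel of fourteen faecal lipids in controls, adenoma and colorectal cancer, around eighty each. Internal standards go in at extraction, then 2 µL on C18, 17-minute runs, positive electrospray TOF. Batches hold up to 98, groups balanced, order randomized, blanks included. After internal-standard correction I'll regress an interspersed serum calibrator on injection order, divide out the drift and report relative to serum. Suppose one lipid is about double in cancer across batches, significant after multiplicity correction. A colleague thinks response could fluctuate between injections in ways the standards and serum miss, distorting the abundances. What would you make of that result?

Some fluctuation will certainly escape correction, since the standards won't track every lipid perfectly and the serum regression only removes smooth drift. The question is whether it could create a twofold difference between groups. To do that, the instrument would have to respond more strongly on cancer injections, batch after batch. Your groups are balanced within batches and injected in random order, so a good or bad moment for the spray is equally likely to fall on any diagnosis.

What remains is scatter. As a rough illustration, even 20% residual variation per injection gives only about 3% uncertainty in the ratio of two means with eighty samples each, against your 100% increase. That scatter is already included in your significance test, and it tends to make real differences harder to detect. Scaling to serum applies a common factor, which cancels in the group ratio.

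I'd take the result at face value and report that this lipid is about twice as abundant in the cancer samples, with its confidence interval and adjusted p-value.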